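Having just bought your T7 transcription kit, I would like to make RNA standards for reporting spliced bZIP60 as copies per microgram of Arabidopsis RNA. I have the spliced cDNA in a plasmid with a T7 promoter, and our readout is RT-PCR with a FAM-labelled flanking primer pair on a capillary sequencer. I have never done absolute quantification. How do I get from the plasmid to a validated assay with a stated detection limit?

Make a sense transcript and run it through the whole assay, including RT.

1. Linearise downstream of the insert, leaving blunt or 5′ overhanging ends. Transcribe about 1 µg following the kit protocol, treat with DNase and purify.
2. Confirm a single band and quantify fluorometrically. Copies per ng are about 1.8 × 10^12 divided by transcript length in nucleotides.
3. Prepare tenfold dilutions from 10^7 to 1 copy per reaction in carrier RNA, using low-binding tubes. Store concentrated single-use aliquots at −80°C.
4. Spike into your usual RNA input, say 500 ng, ideally from ire1a ire1b plants, because unspliced transcript competes for your primers. Use gene-specific or random RT priming, as the standard probably lacks a poly(A) tail.
5. Try 24, 27 and 30 cycles, then fix conditions where spliced peak area tracks input and stays on scale. Include no-RT and unspiked controls, plus genomic DNA replicates matched to your samples' unspliced input. Unspliced template can itself give a small spliced-size PCR peak, probably through its double hairpin, which no-RT controls miss.
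6. Run 20 replicates at several low levels over three days. Your detection limit is the lowest level exceeding the genomic DNA or unspiked mutant background (mean plus three standard deviations) in 95% of replicates. For quantification, require a CV below 25% and recovery of 80 to 120%.
7. Subtract that background once from both samples and spiked standards, interpolate copies, correct for any extra cDNA dilution and divide by micrograms of input RNA.

If peak areas vary too much, add a fixed amount of a different-sized competitor RNA sharing the primer sites and calibrate on ratios. For a wider range, use the same standards in junction-specific RT-qPCR.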